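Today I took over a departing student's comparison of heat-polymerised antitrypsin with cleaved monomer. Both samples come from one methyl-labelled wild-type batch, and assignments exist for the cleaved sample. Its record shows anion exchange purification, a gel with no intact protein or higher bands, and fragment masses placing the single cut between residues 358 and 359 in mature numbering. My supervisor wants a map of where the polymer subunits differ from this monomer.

A cleaved monomer misleads when its inserted strand is too short. That happens with Glu-C, which cuts at P5–P4 and leaves four positions unfilled, so methyls around the foot of sheet A move by up to roughly 0.3 ppm and mimic an effect of polymerisation. The bond between 358 and 359, however, is P1–P1′. This sample already has the whole strand, and the gel shows no protease complex. A fresh digest would only consume labelled protein, so I'll use what I have.

1. I'll dialyse both samples against the same buffer and confirm that their pH agrees.
2. I'll record methyl correlation spectra of both at 328 K, which they tolerate and which narrows the polymer lines. Referencing and processing will be identical.
3. If the existing assignments were made at another temperature, I'll follow the monomer peaks through a few intermediate temperatures to update the list.
4. I'll carry the assignments over to the polymer, beginning with peaks that lie within 0.05 ppm in ¹H. More distant matches must make structural sense, and ambiguous ones will stay unassigned.
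5. For each matched methyl, I'll calculate Δδ = √[ΔδH² + (ΔδC/4)²].
6. I'll colour the cleaved structure by Δδ, marking unobserved methyls separately, and look for spatial clusters. I'll also examine the overlays for valines 145, 173, 311 and 321 by eye.

I expect close agreement for polymers made by heating. If I see it, I'll report that the subunits adopt the loop-inserted conformation, adding that this constrains their connection only indirectly. If a cluster differs reproducibly, I can investigate it as a real difference between polymer and monomer, since a truncated strand cannot be the explanation here.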